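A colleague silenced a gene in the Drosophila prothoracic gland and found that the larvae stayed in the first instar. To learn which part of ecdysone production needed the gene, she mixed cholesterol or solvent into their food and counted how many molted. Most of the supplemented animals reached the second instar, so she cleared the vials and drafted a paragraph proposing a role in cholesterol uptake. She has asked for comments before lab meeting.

The vials were cleared too soon to support that proposal. RNAi leaves some enzyme activity, and more substrate yields more hormone. Even when the whole pathway is weak, cholesterol or 7-dehydrocholesterol can carry most larvae into a small second instar (L2). Counting that molt as rescue favors an uptake diagnosis, however small the p-value.

The essential change is to score the furthest stage reached and use ecdysone as the benchmark at the third instar (L3).

1. Give knockdown and control larvae vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone, plus 5β-ketodiol and 5β-ketotriol groups if available.
2. Include an npc1a knockdown to show how a real supply defect responds, starting with 40 µg cholesterol per ml of food.
3. On day 5 at 25°C, count each instar and note body size. Keep the cholesterol vials to see whether development finishes.
4. From the L3 fractions, calculate (precursor − vehicle)/(ecdysone − vehicle). Full rescue gives about one. There is no validated cutoff, so weigh differences against replicate scatter. If ecdysone itself gives few L3, sort that out first.

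Essentially normal development on cholesterol would support her proposal. An abrupt improvement between successive compounds would place the last limiting step between them, while steadily improving rescue would suggest a generally weakened pathway. If only the hormone works fully and she has no late intermediates, a block after 7-dehydrocholesterol and a general reduction both remain possible.

These readings rest on few knockdowns, and dose, uptake or stability could also create a gradient. She should check nvd, spok, sro, phm, dib and sad transcripts in dissected ring glands, since a small gland alone lowers whole-body values. Delaying RNAi until L2 with temperature-sensitive Gal80 will provide L3 glands. Raised npc1a expression or higher hormone titers on cholesterol would not settle the matter, because both also accompany reduced enzyme expression.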